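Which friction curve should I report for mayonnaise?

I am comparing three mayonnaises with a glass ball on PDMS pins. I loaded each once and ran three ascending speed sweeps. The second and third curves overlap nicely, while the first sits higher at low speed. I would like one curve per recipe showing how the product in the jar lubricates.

Best answer: Report the first sweep, averaged at each speed over several fresh portions, with no running-in after loading. Sliding can apparently merge oil droplets into a lasting, slippery film, so your overlapping curves may both describe broken mayonnaise. Recipes can break down to different extents, which means that including those curves may understate both friction and the gaps between products. Average sweeps two and three separately, and use their drop from sweep one to judge shear stability. This explanation is inferred mainly from model cheese spreads, so examine your droplets microscopically before and after sliding.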